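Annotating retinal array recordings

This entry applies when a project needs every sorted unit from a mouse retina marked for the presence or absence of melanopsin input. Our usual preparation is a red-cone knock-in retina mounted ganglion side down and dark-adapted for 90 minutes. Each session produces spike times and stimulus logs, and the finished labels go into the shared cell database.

A quick blockade-only annotation can mark about two thirds of likely melanopsin cells as negative, probably because their currents cannot evoke spikes alone.

1. Prepare melanopsin-high and melanopsin-low spectra with equal cone excitation. Both must transiently saturate rods, or rod signals could mimic melanopsin.
2. Before any drugs, interleave ten 10 s presentations of each, separated by 80 s of darkness. Intact synapses let weak currents show.
3. Flag greater high-spectrum firing during the final 5 s or following 10 s (t-test, p < 0.0025). Reject equivalent increases in the first 0.5 s, which rods and cones dominate.
4. Add 80 µM DNQX and 130 µM DL-AP4. Once flash responses vanish, give ten 10 s, 460 nm steps, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s. Flag peak firing above baseline (p < 0.0025) to recover strong responders.
5. **Label a unit putative if it has either flag**, because the tests find nearly separate populations.
6. Validate in melanopsin knockouts, since results elsewhere are mixed and perhaps a third of positives could be false.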